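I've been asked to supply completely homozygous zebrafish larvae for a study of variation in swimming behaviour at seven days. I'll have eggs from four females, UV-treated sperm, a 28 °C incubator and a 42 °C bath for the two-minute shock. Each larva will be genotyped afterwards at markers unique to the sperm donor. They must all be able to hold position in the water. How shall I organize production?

Incomplete sperm inactivation is the obvious risk, but genotyping will let me exclude larvae with a paternal contribution.

I'm less comfortable about needing undamaged animals from a rough intervention in cells that are reorganizing by the minute. Whether an intervention takes and whether its recipient comes through well are two questions. If vulnerability shifts with stage, I could answer the first perfectly and learn nothing about the second.

For me, a missed cleavage answers the first, and an inflated swim bladder helps answer the second. If I simply adopt 13 or 22 minutes and admire the stalls, I'll be heating either converging pronuclei or the start of mitosis, both poorly tolerated. I'd probably hand over many larvae that lie on the bottom, and their injuries might be read as inherited behaviour.

So I need to choose by stage and judge by health. The best-tolerated moment is the roughly two-minute pause between pronuclear fusion and prophase, about 18 minutes at my temperature. I couldn't have deduced that, and nobody has explained it. The evidence for better swim bladders is slim, too, and doesn't promise more larvae per egg.

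I'll fertilize in vitro, default to 18 minutes, and first run siblings at two-minute steps from 12 to 24, using a mesh-bottomed tube. I'll keep clean stalls at both one and two cells, since either can develop normally. For each time, I'll multiply the fraction stalling cleanly by the fraction of those normal at one day, and by the fraction of those inflating swim bladders.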